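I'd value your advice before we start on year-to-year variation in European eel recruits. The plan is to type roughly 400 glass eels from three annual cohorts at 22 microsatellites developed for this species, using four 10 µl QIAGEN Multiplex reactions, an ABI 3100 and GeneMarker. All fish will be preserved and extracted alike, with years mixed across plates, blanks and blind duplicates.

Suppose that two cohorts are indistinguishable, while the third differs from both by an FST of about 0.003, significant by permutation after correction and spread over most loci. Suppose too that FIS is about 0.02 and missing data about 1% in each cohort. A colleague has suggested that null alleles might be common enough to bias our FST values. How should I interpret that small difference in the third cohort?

If I imagine this result turning out wrong despite clean controls, I look first for an error that repeats faithfully. Null alleles fit, because a primer-site mutation fails identically in both blind duplicates and leaves the blanks clean.

They would still leave a trace, though. A null allele at frequency r produces an apparent FIS of roughly 2r at a highly variable locus, so even if I blame the whole 0.02 on nulls, their average frequency is only about 1%. The missing data are a weaker guide, but give no hint of trouble. Nulls that rare would shift FST by a small fraction of its value, and nulls shared equally among cohorts would not make the permutation test significant. To manufacture this pattern, they would need to be much commoner in the third cohort at many loci, which should raise its FIS. It has the same FIS as the others. One or two bad markers could hide in the average, but could not explain a signal spread over most loci.

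I would next suspect a batch effect, such as poorer DNA or shifted allele sizing in one year. Identical handling, mixed plates and equal failure rates make that unlikely too.

The remaining thing that laboratory controls cannot see is what each catch represents. Glass eels arrive in waves, and a single wave may come from a limited set of parents. That would be a real genetic difference, but it would affect whether I attribute it to the whole year.

I would interpret the 0.003 as a small, real allele-frequency difference in the third cohort as sampled, with null alleles an implausible explanation. It is consistent with chance variation in which adults reproduced successfully, and does not by itself imply separate populations or contradict panmixia. I would report it with a confidence interval across loci and spread each year's collection over the arrival season.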